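Equal fluorescence from two wells of stimulated macrophages invites the conclusion that their mitochondria make equal amounts of oxidants. Yet normal macrophages burst and stop contributing, while those lacking the pore protein gasdermin D persist. A stronger response in the normal cells can thus vanish from the reading.

Antiviral assays have a related weakness. When a fluorescent reporter virus fuses and kills cultured cells, the dying cells go dark, though some stay attached. A fluorescence score calls these advanced infections uninfected. In both assays, the cells most affected drop out of the measurement.

**Worked case**

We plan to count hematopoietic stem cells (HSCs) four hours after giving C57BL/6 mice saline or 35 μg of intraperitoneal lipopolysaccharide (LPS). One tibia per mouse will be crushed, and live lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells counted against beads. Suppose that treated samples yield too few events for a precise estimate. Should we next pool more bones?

A cell enters this count only if it still gives a signal after treatment. Wherever responding extinguishes the signal, a larger sample merely reproduces the omission.

Here LPS corresponds to the stimulus or infection, and CD201 to the fluorescence. Unlike burst macrophages, the overlooked HSCs are intact, so there is no rupture to prevent. Like the dark infected cells, they need another means of recognition. Pooling would give a more precise estimate of a false depletion.

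CD201 falls markedly within four hours of LPS, whereas conventionally gated HSC numbers remain stable. That stability rests on limited evidence at this dose, time and strain. The next step is therefore to restore Sca-1 to the panel and gate both groups as live, single, lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells. Within that gate, set the CD201 boundary with a fluorescence-minus-one control. Report the total and both subsets separately, expecting fewer CD201⁺ cells, more CD201⁻ cells and an unchanged sum.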